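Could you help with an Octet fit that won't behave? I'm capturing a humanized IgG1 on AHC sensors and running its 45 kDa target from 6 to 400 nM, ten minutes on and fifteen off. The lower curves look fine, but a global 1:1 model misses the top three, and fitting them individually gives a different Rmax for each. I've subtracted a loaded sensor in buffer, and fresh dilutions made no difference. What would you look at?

I'd look first for nonspecific binding of the target. It grows with concentration, and a loaded sensor in buffer can't correct for it. In order of likelihood, I'd check these:

1. The target may be sticking to the sensor. Run 100 to 400 nM against AHC loaded with an irrelevant human IgG1. If you see a response, subtract matching references at each concentration and use 0.1 to 1% BSA with 0.05% Tween 20, adding salt to 300 mM if needed.
2. The stock may contain dimers or aggregates, which fresh dilutions won't remove. Suspect this if association keeps creeping upward and dissociation has a slow tail. Check by SEC and rerun the monomer peak.
3. The surface may be crowded, so less accessible sites fill only at high concentrations. Reduce loading to 0.5 to 0.8 nm and see whether the fit improves.

Your existing fits offer a clue: an Rmax that rises with concentration points to extra binding, whereas one that tracks loading height just needs Rmax unlinked by sensor.

You may not need those top curves at all. If the KD is around 5 nM or lower, run twofold from 50 to 0.8 nM and report that range, provided the upper curves approach saturation. If the target is naturally dimeric, immobilize it and use Fab as the analyte to avoid avidity.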